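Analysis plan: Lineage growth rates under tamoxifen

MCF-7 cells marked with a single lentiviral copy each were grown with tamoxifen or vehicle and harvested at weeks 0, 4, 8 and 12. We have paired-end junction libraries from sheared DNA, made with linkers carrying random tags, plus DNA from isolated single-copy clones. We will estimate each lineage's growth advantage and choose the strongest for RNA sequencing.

Growth advantage will be the slope of ln[p/(1 − p)] against time, where p is clone fraction, compared between treatments. Two errors in p could misdirect our selection.

First, a 95% whole-read BLAT identity cutoff could erase the winning lineage if its shared flank differs from the reference. We will instead use BWA-MEM, requiring three exact genomic bases at the junction, 60 aligned bases and high mapping quality in repeats. Ambiguous hits will be reported separately, and positions within about seven bases merged.

Second, expanding clones exhaust shear lengths, which flattens their slopes even after statistical correction. We will calculate p as a site's distinct tags (UMIs) divided by the sum across sites, with read and fragment fractions for comparison.

Because evidence for these failures comes from one cell line, we will validate locally. Each isolated clone should give one site near 100%. One will be diluted into polyclonal DNA across 0–100%, including 50% and 75%. We will choose settings by mean squared error, inspect every clone for dropout, and freeze the settings before fitting slopes.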